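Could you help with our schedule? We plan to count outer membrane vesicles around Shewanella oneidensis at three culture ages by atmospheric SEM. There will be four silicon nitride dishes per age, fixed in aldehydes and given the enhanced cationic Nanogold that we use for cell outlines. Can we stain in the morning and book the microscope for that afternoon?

Your timetable assumes that a preparation adopted for whole cells will also serve for far smaller objects. Targets differ in how much treatment they need to become detectable, and those that fall short simply look absent. Neuroscientists meet this when a vector dilution that lights up hippocampal neurons leaves cerebellar Purkinje cells dark, probably because their threshold for switching on the label is higher.

Your cells could thus look excellent while the vesicles go uncounted, flattening the time course. In Flavobacterium johnsoniae, gold alone leaves vesicles indistinct, probably for lack of metal, and a membrane counterstain reveals them. I suspect the same for Shewanella, but the evidence comes from that one species.

Book the following day instead. After enhancement, use the hood to apply 2% osmium tetroxide with ferricyanide, 1% thiocarbohydrazide and 2% osmium, washing between them. Leave the dishes in 2% uranyl acetate overnight at 4 °C, then wash and give two minutes of 0.4% lead citrate. Before committing all twelve, compare purified Shewanella vesicles with and without this counterstain.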